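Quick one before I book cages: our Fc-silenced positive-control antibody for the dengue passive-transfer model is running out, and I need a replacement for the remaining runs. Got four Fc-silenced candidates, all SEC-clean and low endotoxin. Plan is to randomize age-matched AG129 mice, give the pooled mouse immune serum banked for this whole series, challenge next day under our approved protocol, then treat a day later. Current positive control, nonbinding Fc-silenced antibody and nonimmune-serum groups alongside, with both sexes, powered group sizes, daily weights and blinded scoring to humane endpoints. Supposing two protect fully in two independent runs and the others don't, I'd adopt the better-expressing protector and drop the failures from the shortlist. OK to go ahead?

The replacement has a narrow job, which is to protect reliably in this particular model, so I am looking for anything that could make the qualifying runs differ from the remaining ones.

An Fc-silenced antibody can protect both by neutralizing virus and by displacing enhancing antibodies from it. Success therefore depends on its concentration, affinity and epitope relative to the antibodies in the transferred serum, and a winner against one serum could fail against another. Here, though, the same banked pool serves the whole series, so the candidates face exactly the competition they will meet later. Dropping the failures is a sensible practical choice that says little about their worth elsewhere.

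Could the antibody disappear too soon? IgG generally persists for several days to a week or more in mice, and common silencing mutations largely preserve FcRn recycling. Enhanced disease in AG129 mice usually reaches endpoints roughly four to six days after challenge, so treatment on day one should cover the critical period. A response against a foreign antibody would mostly develop later, and unusually fast clearance would simply show up as a relevant failure.

I also considered whether a weak challenge could make candidates look protective. The nonbinding antibody group would expose that, while nonimmune serum shows whether the disease depends on enhancement, and the current control links the new runs to the old. Full protection is a ceiling, so it cannot tell you which winner is more potent. You do not need that ranking, however, and two independent successes at the working dose make expression yield a reasonable tiebreaker. The SEC and endotoxin results make preparation artifacts unlikely.

I see little risk that this selection would mislead you, and I am fairly confident it will hold for the same serum pool, challenge and dosing schedule. Book the cages and go ahead as planned.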